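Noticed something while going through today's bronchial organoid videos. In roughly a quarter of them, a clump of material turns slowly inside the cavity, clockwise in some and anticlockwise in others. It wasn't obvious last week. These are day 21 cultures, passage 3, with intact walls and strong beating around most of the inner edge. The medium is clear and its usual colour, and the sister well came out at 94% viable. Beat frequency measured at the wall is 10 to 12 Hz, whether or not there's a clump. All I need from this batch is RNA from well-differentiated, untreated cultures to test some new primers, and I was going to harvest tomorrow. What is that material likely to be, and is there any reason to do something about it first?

It is almost certainly mucus mixed with a few shed cells, being pushed round by the cilia. This is normal in well-differentiated airway organoids, and I'd harvest tomorrow as planned.

The lumen is closed, so anything secreted or shed accumulates there. It has probably become obvious this week because there is now enough mucus to see and enough coordinated beating to turn it. The direction depends on how the cilia are oriented in each organoid and which side you view it from, so a mixture is expected. Intact walls, 94% viability and a normal frequency with or without a clump all point to healthy cultures.

There is no need to wash it out or add a mucolytic, which would only add handling to cultures you want untreated. For the harvest, I'd do the following.

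1. Pool two or three wells, including organoids with clumps, which should give ample RNA for primer testing.
2. Remove the medium and lyse the domes directly, using about 1 mL of TRIzol for the pool and pipetting until everything dissolves. If you prefer a column kit, first release the organoids in cold recovery solution, pellet them at about 300 × g for five minutes, and add 350 µL of lysis buffer.
3. Homogenise thoroughly, since mucus and leftover matrix can make the lysate viscous. If it stays stringy, add more buffer or use a shredder column. You can store the lysate at −80°C if you can't extract straight away.
4. Treat with DNase and include no-RT and no-template controls, so that genomic DNA and primer dimers don't mislead you.

When you test the primers, run an established FOXJ1 or MUC5B assay and a reference gene alongside them, so you can tell a failed primer pair from poor cDNA. Make enough cDNA for a five-point dilution series, aiming for 90 to 110% efficiency and a single melt peak, and keep some aliquots as a positive control for later runs.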